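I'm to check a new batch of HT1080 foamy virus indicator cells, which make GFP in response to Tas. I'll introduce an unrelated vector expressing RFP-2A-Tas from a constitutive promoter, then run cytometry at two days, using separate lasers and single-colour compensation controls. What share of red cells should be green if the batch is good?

Spillover between colours is the obvious worry, but the separate lasers and compensation cover that.

More interesting is that I'm reading delivery through a downstream response, which can miss cells that fail an intervening step. Settling tests miss some cohesive bacteria because the cells must also meet and sink. In foamy virus infection, Tas has to start from a weak internal promoter, and only about 10% of constitutively marked cells are green at two days.

That gap requires a way for cells to make RFP without making Tas. My vector makes both from one constitutive transcript, and the weak promoter isn't involved. I therefore expect most red cells to turn green. I'll run the check as planned and accept the batch if they do.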